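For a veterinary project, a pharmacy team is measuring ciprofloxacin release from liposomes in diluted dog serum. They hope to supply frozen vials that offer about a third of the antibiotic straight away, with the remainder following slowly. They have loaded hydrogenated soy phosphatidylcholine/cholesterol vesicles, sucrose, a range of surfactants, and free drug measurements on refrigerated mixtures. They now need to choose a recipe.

Freeze and thaw each candidate before judging it, since refrigerated mixtures reveal neither freezing damage nor the eventual burst.

**Which candidates are likely to pass?**

Those containing polysorbate 20 or Brij 30 should remain dispersed, whereas polysorbate 80 yields agglomerated lipid in spite of sucrose. Look at each vial on thawing and half an hour later, and eliminate any that settle or grow cloudier.

**Which recipe should come closest to the target?**

Start with 0.2% polysorbate 20, 12.5 mg/mL drug, and 90 mg/mL sucrose. Equilibrate for thirty minutes, freeze 1 mL portions in liquid nitrogen, thaw at room temperature, vortex, and assay promptly. Roughly a third should be free, but bracket the concentration because this estimate is lightly supported.

**Will the surfactant also hurry the remaining dose?**

Its effect is mainly on the burst. Freezing crystallizes the retained antibiotic, approximately halving its release rate. Confirm this in dog serum by computing 100 × (R30 − R0)/(100 − R0) from the free percentages at zero and thirty minutes, alongside unfrozen and surfactant-free frozen controls.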